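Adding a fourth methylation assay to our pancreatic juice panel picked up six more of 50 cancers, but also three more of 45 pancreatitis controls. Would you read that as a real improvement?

Not yet. You gained 12 points of sensitivity and lost about 7 of specificity, and if any positive assay makes the panel positive, even a useless marker will tend to add both cancers and controls. With only six and three patients, the confidence intervals are wide, roughly 5 to 24 points for the gain and 1 to 18 for the loss.

The best test is to compare the panels at the same specificity. Loosen the original three cutoffs until they admit three more controls. If that also finds five or six more cancers, the fourth assay adds little. Bootstrap the comparison, reselecting cutoffs each time.

I would also check three things:

- Compare signal strength in the nine new positives. If the cancers are strong and the controls borderline, a higher cutoff on the new assay may keep most of the gain.
- Review the three controls' imaging and follow-up, since pancreatitis can conceal a neoplasm. Keep them as controls unless independently diagnosed.
- See whether the six cancers were resectable or missed by cytology, which would make the gain more valuable.

The trade also depends on whom you test. At 10% cancer prevalence, you would add about five false positives per extra cancer, compared with about one per two cancers at 50%. If the assay still helps at matched specificity, lock the cutoffs and confirm it in new patients.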